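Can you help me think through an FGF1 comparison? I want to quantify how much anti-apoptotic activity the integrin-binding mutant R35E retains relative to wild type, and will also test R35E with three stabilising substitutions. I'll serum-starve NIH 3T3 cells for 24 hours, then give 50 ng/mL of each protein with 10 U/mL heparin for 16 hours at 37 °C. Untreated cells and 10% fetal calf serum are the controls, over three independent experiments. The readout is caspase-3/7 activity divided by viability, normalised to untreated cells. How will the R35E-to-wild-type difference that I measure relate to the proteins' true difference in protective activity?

I start with heparin, because it does more than help FGF1 engage its receptor. FGF1 is only marginally stable at 37 °C, and heparin binding protects it against unfolding and proteolysis. At 10 U/mL, roughly 50 µg/mL, heparin is in about thousandfold molar excess over your 3 nM protein. If R35E is more fragile, as testing a stabilised version suggests, heparin could erase much of its disadvantage over 16 hours. Neither control would reveal this.

Then I consider the dose. With heparin, 50 ng/mL is probably well above half-maximal, so a severalfold weaker protein could still protect fully. Dividing caspase activity by viability cannot recover a difference lost at that ceiling.

I therefore expect your measured gap to understate the true difference, possibly with wild type, R35E and stabilised R35E all looking alike. That would show that R35E can protect under these supportive conditions, but not that it retains full potency or that integrin binding is irrelevant. I would run dose responses, roughly 0.1–100 ng/mL, with and without heparin, and compare half-maximal concentrations. Rescue by both heparin and the stabilising substitutions would point to instability, while a deficit surviving both would support a signalling defect.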